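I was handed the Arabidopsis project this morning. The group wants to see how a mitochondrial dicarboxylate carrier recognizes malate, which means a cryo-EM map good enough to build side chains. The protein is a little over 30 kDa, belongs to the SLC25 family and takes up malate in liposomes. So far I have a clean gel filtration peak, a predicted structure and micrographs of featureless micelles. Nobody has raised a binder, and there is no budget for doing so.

I need a marker that holds still against the carrier. BRIL plus its Fab is tempting, but a convincing predicted helix can still bend and leave my cavity blurred.

Does any relative have a binder I could borrow? Uncoupling protein 1 has a nanobody against the loop joining helices 4 and 5. Its mammalian origin need not matter, because the fold is shared.

First I will check that our loop has a similar length, varies among plant orthologs and tolerates mutation. Then I will superpose the structures and swap in the entire epitope segment, crossing where the backbones match, keeping register and adding no linkers. I must also copy the neighboring residues that brace the loop or touch the nanobody.

The nanobody is small, so I will give it TC-Nb4's Fab-contacting framework residues, then add NabFab and the anti-Fab elbow nanobody.

This has been demonstrated on only one carrier. I want wild-type-like expression and uptake, four coeluting components and detailed carrier helices before trusting it. The borrowed loop stays out of my interpretation.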